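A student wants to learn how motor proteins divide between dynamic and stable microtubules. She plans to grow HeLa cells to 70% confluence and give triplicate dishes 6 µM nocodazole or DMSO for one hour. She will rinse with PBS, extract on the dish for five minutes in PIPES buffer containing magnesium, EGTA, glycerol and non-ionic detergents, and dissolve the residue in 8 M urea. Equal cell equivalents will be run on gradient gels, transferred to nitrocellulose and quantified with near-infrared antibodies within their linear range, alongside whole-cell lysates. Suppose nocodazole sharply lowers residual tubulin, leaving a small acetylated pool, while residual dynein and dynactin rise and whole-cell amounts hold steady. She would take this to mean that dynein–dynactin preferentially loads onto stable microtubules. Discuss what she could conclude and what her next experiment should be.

The blot measures whatever remains on the dish after detergent extraction. That residue contains surviving microtubules, but also nuclei, centrosomes, the actin cortex, intermediate filaments and aggregates. Urea dissolves these together, so a dynein band does not identify the structure that retained it.

Several technical worries carry little weight. Loading equal cell equivalents avoids the false enrichment that equal protein loading could produce, and linear detection makes saturation unlikely. Steady whole-cell amounts argue against increased expression. Some microtubules might disassemble during rinsing or extraction, but the buffer is broadly protective, and such loss would not readily explain extra dynein.

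The direction of the change deserves more attention. If dynein simply favoured stable microtubules beforehand, removing dynamic ones should leave its residual amount roughly unchanged or lower. A rise requires additional recruitment or tighter retention. Released motors could crowd onto the surviving polymer, but they could also accumulate elsewhere. Nocodazole causes dynein and dynactin to build up on unattached kinetochores, although few cells would be mitotic after one hour. More broadly, it halts transport, reorganises vimentin and increases actin contractility, potentially stranding motors on insoluble cargo, the cortex or the nuclear surface. The same blot could therefore appear with no dynein on acetylated microtubules at all.

She can conclude with reasonable confidence that nocodazole increases detergent-resistant dynein and dynactin, but calling this preferential loading carries a serious risk of misidentifying the binding site. Her next experiment should repeat the extraction with an added condition that removes the stable microtubules too, for example prolonged cold with nocodazole followed by rewarming in the drug, with loss of acetylated tubulin confirmed on the blot. If the increase persists, stable microtubules are very unlikely to explain it. She should also stain identically extracted cells for dynein, dynactin and acetylated tubulin. Her interpretation would gain real support only if the motors decorate the surviving microtubules and the increase disappears when those microtubules are removed.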